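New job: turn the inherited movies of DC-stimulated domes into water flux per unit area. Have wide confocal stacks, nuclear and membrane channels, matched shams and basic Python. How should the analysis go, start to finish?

Segment each lumen, track its volume and divide the rate of change by dome surface area. Use only domes with stationary surroundings, because field-driven migration can deflate domes and reverse the apparent flux.

- Load with tifffile, confirming voxel sizes, timestamps and field timing. Correct drift against fixed landmarks, and any refractive z distortion.
- Track surrounding nuclei with trackpy. Set one speed cutoff from shams, blind to volume, and report migrating domes separately. If all migrate, report only volume changes.
- Smooth the membrane channel and segment the cavity above the substrate using scikit-image's seeded watershed. Nuclei help identify the roof. Check about ten domes by hand.
- Link lumens by overlap, count voxels for volume and measure roof area from a smoothed mesh.
- Fit volume slopes over about five frames and divide by area. A flux of 1 µm/h equals 0.1 µL/cm²/h.
- Subtract each dome's baseline, average per dish and compare with matched shams.

If segmentation struggles, fit spherical caps: V = πh(3a² + h²)/6 and area = π(a² + h²), with height h and base radius a. Analyze ruptures separately, and report net flux, since leakage contributes.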